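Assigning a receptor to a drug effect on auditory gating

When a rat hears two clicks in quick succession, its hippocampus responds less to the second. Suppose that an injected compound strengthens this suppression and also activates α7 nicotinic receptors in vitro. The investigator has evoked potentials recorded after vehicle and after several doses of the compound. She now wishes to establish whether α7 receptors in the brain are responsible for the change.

An antagonist experiment tests only as much blockade as the antagonist achieves in the tissue. Under simple competition, occupying a fraction f of receptors raises the agonist requirement by 1/(1 − f). Systemic methyllycaconitine (MLA), the customary choice, may occupy only about 16% of mouse brain α7 at 10 mg/kg, giving a mere 1.2-fold shift. Failure to block is therefore inconclusive, although successful blockade remains informative.

Select the blocker by measured brain occupancy. The silent agonist NS-6740 can reach roughly 98% in mice, corresponding to a 50-fold shift. Because the MLA estimate has little replication and findings differ among laboratories, verify occupancy in your own rats.

Dose separate animals by the recording protocol, assay forebrain α7 radioligand binding, and calculate f as one minus the ratio of treated to vehicle specific binding. Confirm inhibition and selectivity in vitro. Then test a nearly saturating blocker dose against a low effective compound dose, including controls for the blocker alone and for blockade of a known α7 agonist. Alternatively, infusing MLA directly into the brain bypasses its poor penetration.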